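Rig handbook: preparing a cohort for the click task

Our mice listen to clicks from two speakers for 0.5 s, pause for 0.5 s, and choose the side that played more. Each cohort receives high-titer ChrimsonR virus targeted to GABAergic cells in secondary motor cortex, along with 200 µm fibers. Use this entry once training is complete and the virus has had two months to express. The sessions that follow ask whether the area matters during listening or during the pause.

Most newcomers reach for the familiar 40 Hz preset. Avoid it as a default, because inhibition can outlive the train and disguise a pause effect as a listening effect.

1. Set 10 Hz, 2 ms and 635 nm, with 2 mW at the cable tip. The network recovers slowly enough that this can silence it completely.

2. Put an optrode in an awake mouse from the same injection batch. The starting values are not widely validated, and expression matters.

3. Run about 20 half-second trains apiece at 5, 10, 20 and 40 Hz. Save 4 s before and several seconds after each, since lingering inhibition shows only after the light.

4. Compute 1 − (train rate / baseline rate) for inhibited units, and check rebound and recovery time. Depth alone cannot reveal overdriving.

5. Keep the slowest setting that nearly eliminates spiking and releases it early in the pause. Extra pulses risk blurring the timing. If none works, alter power or width.

6. Mix in light between trials to catch nonspecific effects. Unchanged choices there do not replace the recovery check.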